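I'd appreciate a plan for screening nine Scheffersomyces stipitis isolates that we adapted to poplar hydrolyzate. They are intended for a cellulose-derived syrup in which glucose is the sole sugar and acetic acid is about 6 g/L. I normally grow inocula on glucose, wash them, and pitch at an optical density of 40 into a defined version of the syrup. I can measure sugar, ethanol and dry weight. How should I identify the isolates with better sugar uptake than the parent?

Your usual preparation suits this job. Inoculum sugar becomes a concern when dense cultures are ranked on xylose uptake under acid stress. Adaptation may then have improved either the changeover from glucose or the fully induced rate, and it takes both glucose-grown and xylose-grown cells to see both gains. Your syrup contains only glucose, as do your precultures, so there is no changeover. A xylose-grown set would not help you choose.

Grow independent replicate cultures of all nine isolates and the parent on glucose, and collect them at a comparable stage. Wash and pitch as you normally do, holding pH and aeration equal across flasks. Include acid-free controls to tell acid tolerance from generally faster uptake.

Sample from the moment of pitching, and choose one endpoint at which all flasks still contain glucose. Specific uptake is the decrease in glucose concentration divided by the product of hours elapsed and average biomass concentration. Make a single ranking relative to the parent, with ethanol yields alongside. Finally, run the leaders in real syrup and confirm that they are also fast per liter.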